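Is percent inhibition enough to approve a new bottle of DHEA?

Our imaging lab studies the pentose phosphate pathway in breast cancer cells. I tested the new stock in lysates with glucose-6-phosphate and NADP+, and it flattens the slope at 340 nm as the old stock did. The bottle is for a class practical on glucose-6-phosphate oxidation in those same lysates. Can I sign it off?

The usual approach is to compare slopes, and its weakness is that the answer may not transfer to FDG. In cells, DHEA can increase oxidised FDG products that G6PD knockdown decreases. Laboratories differ on this, so check with FDG-6-phosphate and separate G6PD and H6PD knockdowns before any tracer work.

Your practical, however, uses the very substrate and lysates you tested, so comparing slopes is right. Subtract the no-substrate blank from each initial rate and calculate percent inhibition = 100 × (1 − DHEA rate / vehicle rate). If replicates match the old stock, sign it off.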